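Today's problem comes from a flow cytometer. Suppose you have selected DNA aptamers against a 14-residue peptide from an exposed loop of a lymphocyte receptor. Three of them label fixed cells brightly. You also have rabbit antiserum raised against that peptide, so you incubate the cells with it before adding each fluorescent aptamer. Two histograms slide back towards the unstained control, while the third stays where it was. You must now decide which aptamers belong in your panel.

Before you cross out the third, ask where the antibodies actually sit. A linear epitope can be just seven or eight residues long, so your peptide has room for two. The rabbit may have responded to only one. Aptamer selection involves no immune system and can find the other. Your stationary histogram could therefore mean either a free site on the right receptor or binding to the wrong molecule. Extra serum only adds more of the same antibodies.

The central experiment asks whether the aptamer can bind peptide that those antibodies are already holding. Load protein A beads with your blocking antiserum, wash them and divide them. Give one half 3 µM peptide for an hour and the other half buffer. Wash three times, because the argument depends on the remaining peptide being antibody-bound. Beads loaded with pre-immune serum will reveal nonspecific peptide sticking.

Offer each aptamer separately to both halves at 1 µM for an hour, including a blocked aptamer as your negative control. Wash three times, elute with 0.15 M NaOH and neutralise with equimolar HCl. Measure replicates by real-time PCR against a standard curve, then divide copies with peptide by copies without. If the third aptamer is enriched while the blocked one stays near background, you have support for separate epitopes.

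Now return to the cells. Premix 250 nM aptamer with a 50-fold molar excess of recombinant receptor, and leave the protein in during labelling. Fluorescence should drop, whereas that of an aptamer against an unrelated protein should hold. Then use your aptamer for a pull-down from cell homogenate and blot with an antibody to the receptor.

When these tests agree, keep the aptamer. When they fail with working controls, suspect another molecule. Until then, its specificity is unresolved. We have little evidence on how often antisera leave such gaps, and these tests cannot exclude additional targets, so knockout cells remain the stronger check.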